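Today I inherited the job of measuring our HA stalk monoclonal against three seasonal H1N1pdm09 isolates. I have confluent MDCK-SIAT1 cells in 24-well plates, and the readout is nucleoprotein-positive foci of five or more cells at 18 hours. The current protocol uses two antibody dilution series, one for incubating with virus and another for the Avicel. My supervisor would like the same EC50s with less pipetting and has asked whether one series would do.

My instinct is to keep the preincubation, since this antibody blocks fusion. But a five-cell focus needs spread, which antibody can still stop after entry. Plain overlay could cost me around tenfold in apparent potency, while losing preincubation may cost almost nothing. I will keep the Avicel series at full final concentration and adsorb virus alone. Because little evidence shows how widely this holds, I will first run both series together and each alone, in triplicate, and switch only if overlay alone reproduces the combined EC50 within replicate variation.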